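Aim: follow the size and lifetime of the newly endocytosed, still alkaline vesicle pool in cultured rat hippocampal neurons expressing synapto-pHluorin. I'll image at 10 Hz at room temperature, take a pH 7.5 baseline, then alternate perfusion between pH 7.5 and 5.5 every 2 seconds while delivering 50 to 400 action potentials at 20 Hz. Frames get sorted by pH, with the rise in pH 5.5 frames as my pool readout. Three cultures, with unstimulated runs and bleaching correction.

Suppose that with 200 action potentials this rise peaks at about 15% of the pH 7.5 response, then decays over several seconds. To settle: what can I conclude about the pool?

Stimulation produces a transient alkaline pool, but 15% underestimates its size under continuous pH 7.5, probably by roughly twofold.

Vesicles enclose whatever fluid is outside when they seal. Those closing at pH 5.5 start quenched, so only those formed at pH 7.5 contribute. Acid occupies half of each cycle, and endocytosis spans several cycles during and after the 10-second train. Assuming equal uptake in both phases, the pool would be nearer 30%.

Missing half the vesicles affects the decay much less, but continuing endocytosis prolongs it, making several seconds an upper estimate of alkaline lifetime. To measure size, apply single acid pulses at different delays in separate trials and read the first fully surface-quenched frames.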